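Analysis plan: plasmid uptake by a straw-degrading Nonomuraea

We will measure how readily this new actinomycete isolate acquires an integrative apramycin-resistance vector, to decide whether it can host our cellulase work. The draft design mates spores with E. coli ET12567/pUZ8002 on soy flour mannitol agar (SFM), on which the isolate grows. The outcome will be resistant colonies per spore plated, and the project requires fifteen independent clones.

Before judging the host, we will expand the design to four arms, crossing SFM and casein starch agar (CSA) with the donors ET12567/pUZ8002 and S17-1. In Streptomyces sp. MC1, plasmid pSC001 gives clones on CSA and none on SFM, although MC1 grows on both. On CSA, S17-1 typically raises MC1's yield 10- to 30-fold. Should our isolate behave similarly, the draft would reject a usable host.

Both agars will contain 10 mM MgCl₂. CSA will consist of 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.0. A single spore batch will be heated for ten minutes at 50 °C and pregerminated in broth for two hours at 37 °C. Each plate will receive 10⁷ spores and 10⁷ washed donors. Matching controls with plasmid-free donors should give no resistant colonies.

Following 14–20 hours at 30 °C, we will overlay nalidixic acid against the donor and apramycin for selection. We will check doses on our isolate beforehand, starting from MC1's 50 µg/mL each over the full plate volume.

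Day-ten counts will include atypical colonies. Candidates will be restreaked on selective agar without added magnesium or calcium and verified by PCR across both plasmid–chromosome junctions. Each arm will be reported separately.

Four empty arms will trigger a mating with a recipient known to conjugate. If that fails, we will troubleshoot materials and handling. If it succeeds, we will try unheated, homogenized 24-hour Nonomuraea mycelium with 60 mM CaCl₂ instead of MgCl₂.

A reviewer might ask, "Why would the agar matter so much, and don't you need to know that first?"

The reason is unknown, and the design works without it because it measures yield directly in our strain. We will retain the draft pairing if it provides fifteen verified clones, and otherwise scale up the most productive arm.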